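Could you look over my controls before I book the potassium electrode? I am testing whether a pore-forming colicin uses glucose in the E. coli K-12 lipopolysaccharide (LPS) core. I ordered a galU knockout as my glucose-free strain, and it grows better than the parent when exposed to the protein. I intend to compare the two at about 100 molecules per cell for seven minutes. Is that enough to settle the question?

The usual approach treats any deletion affecting a sugar as removing it, but precursor-supply deletions can leak. GalU only supplies UDP-glucose, and a little remaining receptor may suffice at your dose. With colicin N, galU cells release potassium almost like wild type despite their partial resistance in growth assays.

Add waaG, which lacks the first glucose transferase, and waaF, which stops the core earlier. Use waaF as your main negative control and treat galU as a possible responder.

Pilot all four strains on the electrode at your planned dose and duration, avoiding high salt. Growth can misrank mutants in either direction, and the colicin N pattern may not hold for your protein.

Zero each trace at addition, subtract untreated drift, and divide each mutant's corrected initial slope by the parent's. Use at least three independent runs, and call a strain a non-responder only if it matches its untreated control.

If galU responds while waaG stays flat, the glucose still appears necessary. Examine both strains' LPS to check for residual receptor.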